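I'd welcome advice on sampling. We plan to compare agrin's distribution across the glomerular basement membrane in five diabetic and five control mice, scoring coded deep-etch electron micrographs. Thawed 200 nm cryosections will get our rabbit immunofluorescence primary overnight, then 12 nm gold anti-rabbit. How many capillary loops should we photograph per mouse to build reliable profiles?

Most people would ask about scoring bias, but your coded images take care of that.

Your sample size depends on how well a large label gets into a compact structure. When entry is poor, counts fall far below what the amount of target would suggest. Deep cells in whole flatworms stain dimly for RNA until a clearing treatment is applied, possibly because it loosens the tissue.

Here, cross-linked matrix probably impedes the gold. Agrin can fluoresce well yet attract so few particles that both groups look patternless, and you could photograph for weeks and miss a real difference.

Plan on three layers, and pilot them before choosing a number. Block in 2% IgG-free BSA, avoiding goat serum. After the primary, add unconjugated goat anti-rabbit IgG, starting with two to three hours at your fluorescent secondary's concentration. Wash, then apply gold anti-goat at about 1:15 for two hours. Run two-layer, no-primary and no-bridge sections alongside, using tissue from both groups. Then set the number of loops from the bridged counts per membrane length and their variation.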